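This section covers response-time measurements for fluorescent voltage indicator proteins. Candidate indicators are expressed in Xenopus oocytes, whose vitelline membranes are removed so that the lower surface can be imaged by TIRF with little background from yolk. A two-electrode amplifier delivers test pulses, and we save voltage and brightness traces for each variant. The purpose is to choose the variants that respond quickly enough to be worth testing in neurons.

Always mount these oocytes on a polyethylenimine (PEI) cushion. On uncoated glass, the membrane squeezes out the saline that carries its charging current, and a quick indicator can appear as sluggish as a poor one. The electrodes will not reveal this.

1. Strip residues from the glass with piranha solution. Add three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid. Only trained staff in protective equipment may do this, in a fume hood. The mixture reacts violently with organics and releases gas, so never cap it.
2. Wash the slips in plenty of water and keep them submerged so they stay clean. Immediately before use, blow one dry with nitrogen and fit a cured silicone well.
3. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at about pH 7.4.
4. Incubate the well for 30 minutes with PEI of molecular weight about 750,000, at roughly 8.6 mg/mL in that saline. This is the step that matters most. The hydrated polymer keeps a conducting space beneath the cell, within the 100 nm or so that TIRF illuminates, and a tenfold wider space charges about ten times faster. Its positive charge is no reason to avoid it. Do not substitute BSA, which lessens sticking but is only a few nanometres thick.
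5. Exchange the saline many times to remove free polymer, and leave the well full to keep the layer hydrated.
6. Shrink the oocyte in hypertonic solution to ease peeling, remove the vitelline membrane and lower the cell gently.
7. Image di-8-ANEPPS-stained controls on both PEI and plain glass, since this dye follows local voltage almost instantly. Accept the preparation only if charging is severalfold faster than the responses being ranked. Otherwise, modify the coating or use a smaller contact.
8. Retest the quickest variants by cut-open fluorimetry. Support for PEI is limited, and it has not been shown to deliver submillisecond steps.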